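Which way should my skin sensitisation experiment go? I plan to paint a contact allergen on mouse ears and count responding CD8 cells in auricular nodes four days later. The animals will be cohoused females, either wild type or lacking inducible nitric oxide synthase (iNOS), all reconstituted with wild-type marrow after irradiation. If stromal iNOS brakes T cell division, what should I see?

Best answer: Your prediction depends on the manipulation sparing everything else that contributes to the count. Biological parts often do double duty, so a supposedly selective loss may be two losses. In one membrane protease, mutating the catalytic aspartates also weakens protective binding to a partner, making a binding effect look like a cutting effect.

You intend to release a brake, but might also stop nodes collecting lymphocytes. Counts could then be level or lower, suggesting no brake, or even an accelerator.

During viral infection, irradiated iNOS knockouts can lack lymphocyte trapping that intact knockouts preserve, enough to flip the result. Faulty vessel dilation is a possible reason. The evidence is sparse, so test whether it extends to skin sensitisation. Run allergen and vehicle groups for each chimera, plus unirradiated mice of each genotype. Divide allergen by vehicle geometric mean node cellularity within each. If all swell comparably, extra responders in both knockout hosts and intact knockouts would support a radioresistant brake. If knockout hosts alone stay near one, their counts cannot answer your question.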